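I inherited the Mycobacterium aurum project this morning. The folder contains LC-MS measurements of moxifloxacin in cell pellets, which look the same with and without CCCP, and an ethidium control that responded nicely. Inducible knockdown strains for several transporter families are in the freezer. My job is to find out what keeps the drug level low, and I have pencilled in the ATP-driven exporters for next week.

On reflection, I narrowed that list too soon. Ethidium responding doesn't show that CCCP stopped moxifloxacin export, so proton-driven pumps stay in. Evidence for such misses is thin, but I can check directly. I'll deplete each candidate, fix half the culture to halt pumping, and measure the drug. I need separate depleted-to-undepleted ratios for live and fixed cells. If only the live ratio exceeds one, I'll suspect efflux, and if both do, permeability. Then I'll restore active and inactive protein at similar levels. If pumping matters, only the active protein should bring moxifloxacin down.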